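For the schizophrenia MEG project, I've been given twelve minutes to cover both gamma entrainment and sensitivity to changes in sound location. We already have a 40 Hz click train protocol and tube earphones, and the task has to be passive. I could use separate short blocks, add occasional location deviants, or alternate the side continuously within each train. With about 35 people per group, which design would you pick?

I'd add occasional location deviants to your existing click trains. The standards give you gamma entrainment and the deviants give you a location mismatch response, so both measures use the whole session.

Use 500 ms trains starting once a second, giving 660 trials in eleven minutes with a minute spare. Keep standards diotic and lateralise 15% of trains with an interaural delay of about 600 microseconds, split between left and right, with at least two standards between deviants. That yields about 100 deviants to pool. Show a silent film, and check the delay at the ear tips, since 3 cm of extra tubing adds nearly 90 microseconds.

Measure 40 Hz power and phase locking from 200 to 500 ms in standards, omitting those just after deviants, and mismatch at roughly 100 to 250 ms. With 35 per group, you have 80% power for an effect size near 0.7, so prespecify one primary measure for each and pilot the mismatch first.

Separate blocks are better if you must preserve a slower existing protocol for comparability. In that case, give it four minutes and spend seven on a fast oddball with brief sounds. I'd avoid continuous alternation, because each switch disturbs the 40 Hz response and makes a group difference hard to interpret. Switching regularly every few clicks can also put a harmonic of the location response at exactly 40 Hz, mixing your two measures.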